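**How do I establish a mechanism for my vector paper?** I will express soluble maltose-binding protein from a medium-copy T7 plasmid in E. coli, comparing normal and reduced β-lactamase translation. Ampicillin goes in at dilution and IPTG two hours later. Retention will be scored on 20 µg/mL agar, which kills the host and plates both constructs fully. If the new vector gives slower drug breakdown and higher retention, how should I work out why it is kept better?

**Best answer:** Many would worry that your plates will kill weakly resistant carriers, but full plating of both constructs disposes of that.

The harder problem is that one edit changes both the cell and its surroundings. Whenever two possible causes always travel together, measuring one of them, however carefully, cannot tell you its share of the effect.

Outside your cells, ampicillin lasts longer. Inside, less β-lactamase has to be made and exported. A paper resting on decay curves would probably overstate the first. Expect inhibition to last roughly one hour with the ordinary marker and three with a weakened one, so that most production is unselected in both. Indeed, such vectors can show essentially their whole retention gain in medium that never contained ampicillin. Don't dismiss the marker's cost just because your product looks much more expensive.

Make antibiotic-free cultures the centre of the paper. Cross both vectors with ampicillin or none and IPTG or none. Count selective and plain-agar colonies at induction, every few hours and overnight, and compare the retention gain, new minus original, between media. Also measure how long the drug exceeds the host's minimum inhibitory concentration, since extrapolating a half-life can mislead either way. Claim a role for selection if the gain diminishes without drug. Otherwise, report drug stability separately and offer reduced burden as the leading, unproven explanation.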